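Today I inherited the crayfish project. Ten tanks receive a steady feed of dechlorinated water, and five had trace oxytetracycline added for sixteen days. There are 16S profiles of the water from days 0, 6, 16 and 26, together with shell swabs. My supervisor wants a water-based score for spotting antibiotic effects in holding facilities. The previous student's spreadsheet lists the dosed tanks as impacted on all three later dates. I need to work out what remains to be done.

The steady water feed is what catches my eye. By day 26, these tanks had been flushing out drug and suspended bacteria for ten days. Fish-tank water can look like control water after a week of that, even while skin remains changed, so the shell swabs can't supply my water labels. Day 6 is doubtful too, because a low-dose shift may need two weeks. Two thirds of the listed positives could carry little signal.

I'll hold back one tank per group, equalise depth and calculate Bray–Curtis distances for the other eight. On each date, I'll run PERMANOVA against that day's controls and ask whether between-group distances exceed those among controls and at day 0. With eight tanks, chance R² averages about 14%, so a value near that won't impress me.

Day 16 becomes positive if confirmed. Day 26 is "no detectable disturbance" unless excess divergence survives, and day 6 stays out if unclear. The fish timings are weakly established and oxytetracycline may linger on surfaces, so I'll trust my own comparisons over them.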